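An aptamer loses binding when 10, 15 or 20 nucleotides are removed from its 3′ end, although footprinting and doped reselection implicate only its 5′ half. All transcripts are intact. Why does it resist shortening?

You may not have cut far enough. All three cuts could leave part of a dispensable 3′ structure that mispairs with the binding core. Alternatively, the 3′ end supports folding, for example by closing a stem. Footprinting can miss this, and reselection is blind to any fixed primer site.

1. First check whether your assay captures or labels the RNA through its 3′ end. If so, truncation may remove the handle or crowd the binding site, so retest in solution.
2. Test the 5′ half alone and nearby cuts that remove the whole predicted 3′ structure, heated and cooled before adding magnesium. Set the boundary from the shortest reproducible binder, even if longer ones fail.
3. Predict the truncations' folds and compare them by SHAPE. Repair any lost closing helix with a short GC-rich stem.
4. Replace the last 20 nucleotides with two unrelated spacers. Rescue by both indicates a length requirement.

If nothing rescues binding, keep both ends and try internal deletions.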